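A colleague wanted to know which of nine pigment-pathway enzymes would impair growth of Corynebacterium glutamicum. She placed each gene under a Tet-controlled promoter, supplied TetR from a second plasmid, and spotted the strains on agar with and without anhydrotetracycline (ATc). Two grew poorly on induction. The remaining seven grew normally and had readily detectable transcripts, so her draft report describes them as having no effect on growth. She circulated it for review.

The two positives stand if they repeat, but the seven negatives need another test. TetR can go on partly repressing a promoter in the presence of ATc, and a transcript does not show that enough protein accumulated to inhibit growth. Adding inducer or weakening repressor expression may still leave that gap.

She should electroporate equal amounts of all nine plasmids into one batch of cells lacking the TetR plasmid, alongside empty vector, a known inhibitor and a no-DNA control. The same preparations should go into TetR cells without ATc, where normal yields rule out bad DNA. Within each host, she should divide each construct's colonies per microgram by the empty vector's, then repeat independently.

A consistent loss of roughly a hundredfold or more, seen only without TetR, marks an inhibitor whatever the induction plates showed. This boundary comes from sparse mycobacterial evidence and should be adjusted to her own scatter. Constructs that transform and grow normally in both tests, with promoter and insert confirmed intact, can be reported as non-inhibitory at the expression achieved.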